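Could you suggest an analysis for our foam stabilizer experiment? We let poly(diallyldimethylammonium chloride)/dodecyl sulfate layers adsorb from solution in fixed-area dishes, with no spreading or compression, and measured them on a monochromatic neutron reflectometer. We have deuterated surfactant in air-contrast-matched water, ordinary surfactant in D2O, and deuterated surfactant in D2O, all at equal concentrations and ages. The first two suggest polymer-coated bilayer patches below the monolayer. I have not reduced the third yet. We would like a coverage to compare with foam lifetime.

Your curves come from three layers that assembled independently in three isotopically different solutions. A conventional joint fit treats them as one structure. Yet the coverage of material beneath a monolayer can vary with contrast in adsorbed layers as well as spread films. Your third sample could show no detectable patches however well the first two agree. The mechanism is unproven, and I cannot predict the size or direction for your solutions.

1. Simulate each curve over coverages running from zero to above your best estimate. For deuterated surfactant in D2O, try the monolayer with its bound polymer first, leaving out the bilayer and the deeper polymer together.

2. Work out the visibility of each layer from Σφᵢρᵢ, the sum of component volume fractions times scattering length densities, correcting for any exchangeable protons. In your third sample, the bilayer will barely differ from the solvent, so evidence for patches will come chiefly from polymer.

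3. Link the chain, headgroup and bound-polymer parameters across the datasets, and hold chains and headgroups at a one-to-one molar ratio.

4. Run two fits, since this comparison matters most. In one, link everything. In the other, link the extended layers' thicknesses but give each dataset its own bilayer and deeper-polymer volume fractions, with lower bounds of zero. Prefer the second only if it fits clearly better. Do this before reshaping the bound polymer to rescue one curve.

5. Total the surfactant as Γ = Σφd/(N_A V), where φ is its volume fraction in a layer of thickness d, N_A is Avogadro's number and V is its molecular volume. Check against your air-contrast-matched data at Q = 0.01–0.03 Å⁻¹. Exceeding a full monolayer, about 4.2 μmol/m², supports patches only in that isotopic mixture.

6. Describe a zero as "no extended structures resolved." Fresh samples and ellipsometry on all three compositions will help you assess variability and misassigned polymer.

If the coverages differ, compare each with foam made from the matching isotopic solution.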